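When does a blank result mean that nothing happened? In toeprinting, a troublesome stretch of messenger RNA is located by the ribosomes stalled there. Some troublesome stretches leave no trace, probably because their ribosomes let go before they can be detected.

In gene editing, guide RNAs meant to nick DNA in pairs are often screened singly for cutting both strands. Useful guides fail that screen, perhaps because it needs a second cutting domain or denies them a strong partner. Both assays attach a condition that real positives need not meet.

**Exercise**

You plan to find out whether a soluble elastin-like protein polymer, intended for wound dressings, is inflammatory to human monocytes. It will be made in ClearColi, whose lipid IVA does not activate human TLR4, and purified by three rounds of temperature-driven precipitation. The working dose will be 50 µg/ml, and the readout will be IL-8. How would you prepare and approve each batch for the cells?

**Solution**

The host's claim to cleanliness rests on one receptor, although the test cells carry many. Judging batches by that receptor would hide every stimulant that acts elsewhere. Triggering TLR4 is thus the added condition, like staying on the RNA or cutting both strands.

Affinity-purified ClearColi protein can carry such stimulants, probably TLR2-activating lipoproteins. Whether they survive repeated precipitation needs testing. If they do, you could reject a harmless polymer as inflammatory.

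Changing the assay will not remove them, so include polymyxin B resin. It strongly reduces the activity in affinity-purified protein that is already TLR4-negative, and is worth piloting here.

1. Save an untreated sample, and confirm that the polymer stays soluble at room temperature.
2. Mix polymer at 1 mg/ml in PBS with 200 µl of washed resin per milligram for eight hours.
3. Remove the beads, sterile-filter and remeasure the concentration.
4. Titrate both samples for 24 hours on THP-1 NF-κB reporters with added TLR4, MD2 and CD14. Other lines may respond feebly even when their synthetic lipopeptide control is strong.
5. Look for a signal indistinguishable from buffer at 50 µg/ml, and try fresh resin if activity remains.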